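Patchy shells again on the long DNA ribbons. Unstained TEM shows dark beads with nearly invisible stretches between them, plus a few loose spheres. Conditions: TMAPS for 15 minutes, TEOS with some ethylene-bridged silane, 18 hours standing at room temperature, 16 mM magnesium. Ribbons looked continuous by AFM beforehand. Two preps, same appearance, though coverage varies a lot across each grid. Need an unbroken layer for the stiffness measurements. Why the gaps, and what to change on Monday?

The likeliest cause is sparse nucleation. At 16 mM, magnesium competes with TMAPS for the backbone, so silica grows as beads at the few primed sites and as loose spheres in solution. Poor mixing comes next, given the uneven coverage, followed by the bridged silane condensing separately.

Before Monday, I'll check an existing prep by AFM, because a thin shell can be nearly invisible in unstained TEM. Stretches taller than bare ribbon imaged the same way, or showing silicon by EDS, would mean the layer is lumpy but may be continuous.

Then I'll run the current recipe beside four tubes, each adding one change to the last:

- I'll prime for 60 minutes and mix gently throughout, to spread the silanes evenly.
- I'll lower magnesium to about 5 mM, after checking that the ribbons tolerate it.
- I'll raise TMAPS by half, backing off if they bundle.
- I'll use TEOS alone at the same total silicon, to test the bridged silane.

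Sampling at 4 and 18 hours should show whether beads form from the start or through overgrowth. If loose spheres persist, I'll halve the TEOS and add it in portions. If only pure TEOS coats evenly, the fallback is a thin TEOS layer with the hybrid grown on top, remembering that the stiffness will then reflect both layers.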